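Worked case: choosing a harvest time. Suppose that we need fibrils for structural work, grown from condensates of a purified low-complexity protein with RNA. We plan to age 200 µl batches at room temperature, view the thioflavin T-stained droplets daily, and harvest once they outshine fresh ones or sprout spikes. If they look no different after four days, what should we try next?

Before changing the recipe, examine the cue for harvesting. It assumes that a molecular rearrangement will alter the look of a much larger object. Until such a link has been checked, a constant appearance could mean either that nothing happened or that the change doesn't show.

Our droplets are those larger objects, and we might discard batches that already hold fibrils. For at least one protein, and for unknown reasons, condensates remain round and look equally bright while amyloid accumulates in the sample.

The next step is therefore to keep the recipe and change the measurement. Follow whole-sample fluorescence from mixing, with 20 µM dye in a sealed plate, and subtract a blank of dye plus RNA. If the signal climbs, continue to the plateau and time conversion by the halfway point of the rise. Compare fresh and plateau samples by negative-stain electron microscopy, and harvest if new, unbranched fibrils are present, however the droplets look.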